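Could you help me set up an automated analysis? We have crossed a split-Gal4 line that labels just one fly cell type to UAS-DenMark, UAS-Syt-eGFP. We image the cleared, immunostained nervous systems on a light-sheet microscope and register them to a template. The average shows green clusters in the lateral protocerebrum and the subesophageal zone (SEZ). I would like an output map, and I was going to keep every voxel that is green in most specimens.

Build a matching map from reporter-only flies before you mark any SEZ voxel as output. This reporter can generate green staining there with unrelated drivers. Split-Gal4 specificity cannot prevent expression that needs no Gal4, and your majority rule would preserve any background that recurs in one place.

1. Cross the same reporter stock to flies with neither hemidriver. Clear, stain, image and register the offspring alongside experimental specimens, using identical settings. This is the essential addition.
2. Set local thresholds throughout the template from the variation among these controls. Also flag SEZ patterns shared with unrelated lines.
3. Keep clusters that clearly pass the threshold and follow branches mapped separately with a membrane marker. Verify them in single planes from individual specimens, since real terminals may sit amid background.
4. Test uncertain clusters with tagged Bruchpilot-short and its own driverless control.

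Until then, mark the SEZ as unresolved. The artifact has only been described qualitatively and may not affect your insertion. If your controls are dark there, treat it like any other region.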